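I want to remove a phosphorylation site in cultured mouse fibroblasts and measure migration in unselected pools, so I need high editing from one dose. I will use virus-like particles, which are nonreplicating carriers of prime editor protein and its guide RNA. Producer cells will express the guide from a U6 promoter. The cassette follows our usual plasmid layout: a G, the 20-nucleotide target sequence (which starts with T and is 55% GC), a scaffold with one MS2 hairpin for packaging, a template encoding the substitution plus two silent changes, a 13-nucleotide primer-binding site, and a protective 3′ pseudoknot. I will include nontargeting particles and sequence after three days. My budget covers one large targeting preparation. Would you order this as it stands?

Let's start in the producer cell, where U6 makes your guide. A run of Ts in the template could terminate it early, but nothing you describe suggests one. The pseudoknot protects the primer-binding site, and the MS2 hairpin should recruit the RNA into particles, assuming your packaging system supplies the coat protein. I see no reason to change those parts.

What else goes into the particle? The G added for transcription is still there, so you are making a 21-nucleotide spacer whose first base is unpaired unless the genome happens to match. That is usually harmless with plasmids, which replenish editor and guide for days. Your fibroblasts, though, get one supply that immediately starts decaying, so a slower reaction could mean fewer edited cells.

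Could one base slow anything? From what I know of Cas9, the guide's 5′ end sits against the RuvC domain, and extra nucleotides there can slow its cutting even when target binding is preserved. A standard prime editor has HNH disabled and needs precisely that RuvC nick to begin reverse transcription. The overhang might be trimmed in cells, but I wouldn't count on that before packaging. So your usual layout could carry a penalty that plasmid delivery has hidden.

Simply dropping the G leaves a T, where U6 initiates poorly and imprecisely. Replacing that T with G preserves both initiation and normal length. It creates a mismatch at the position farthest from the PAM, which ordinary Cas9 generally tolerates, and 55% GC gives no reason to expect marginal pairing.

After nicking and copying, mismatch repair could erase the edit, but your silent changes may already help there. Sequencing at three days will reveal poor editing, though only after the money is spent, and unedited cells would then dilute any migration effect.

I'm only moderately confident that the extra G would hurt at this locus, but avoiding it costs almost nothing. I would order the cassette with G replacing the first T, followed by the remaining 19 target nucleotides, and keep everything else.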